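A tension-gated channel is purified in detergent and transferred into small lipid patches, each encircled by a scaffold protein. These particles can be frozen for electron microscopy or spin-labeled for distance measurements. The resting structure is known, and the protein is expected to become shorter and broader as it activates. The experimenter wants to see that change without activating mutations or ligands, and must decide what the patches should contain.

Begin with the area available to each lipid. A liposome can adjust its area, so chain length largely sets thickness, and short chains favor a flat protein. In a disc, the scaffold sets the area. With N lipids per leaflet, each occupies

a = (A_disc − A_protein)/N.

For a nearly constant lipid volume v, thickness is about 2v/a. It therefore depends on how many lipids are captured, and bulk thickness can rank candidates wrongly. If N is small, the lipids must spread, thin and pull on the channel.

A high-melting lipid assembled cold might load sparsely in this way. That mechanism is conjecture, but it fits E. coli MscL, which expands in DSPC discs and remains closed in DMPC or DOPC. Merely chilling a lipid below its transition is not enough, and other channels require their own checks.

The preparation follows from this argument. Choose DSPC, which melts near 55 °C, with a DOPC reference. Disperse each in 20 mM cholate and 0.05% DDM. Combine His-tagged protein, untagged MSP1D1 and lipid around 1:1:80, allowing several lipid rings. Give the mixture 40 minutes at room temperature and a night with adsorbent beads at 4 °C, then capture it on nickel resin. Added heat or lipid could, in principle, raise N and undo the effect.

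Next, derive the screen. Labels at a tolerant site on a moving helix of a pentamer form a pentagon, so DEER yields side and diagonal distances, once power scaling has suppressed multispin artifacts. Expansion moves probability away from the simulated closed distribution Q. For a measured P, with both normalized to one, shared probability is scored by Σ√(PQ). Displacement is Σ|F_P − F_Q|Δr, for cumulative distributions F and bin width Δr. Image conditions that reproducibly lower the first and raise the second relative to the reference.

Finally, expanded particles vary, so collect abundantly, sort without symmetry first, and expect helix-level detail. Corroborate flattened, wider classes through increased hydrogen-deuterium exchange at the pore mouth, and describe them as expanded or possibly subconducting.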